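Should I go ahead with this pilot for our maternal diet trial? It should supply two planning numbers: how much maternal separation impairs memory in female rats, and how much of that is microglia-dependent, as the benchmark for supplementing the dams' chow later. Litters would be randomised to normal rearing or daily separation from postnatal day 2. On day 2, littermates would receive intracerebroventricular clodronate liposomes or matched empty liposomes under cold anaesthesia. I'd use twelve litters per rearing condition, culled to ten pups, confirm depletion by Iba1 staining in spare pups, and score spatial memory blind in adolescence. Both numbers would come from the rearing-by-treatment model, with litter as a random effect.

Clodronate kills the microglia that engulf it, but those cells also support normal brain development, so depletion could impair memory by itself. The normally reared clodronate group measures that cost. Microglia will also repopulate, which means the interaction describes dependence on an early window.

What else do empty liposomes do? They are engulfed by the same cells, which survive with a load of lipid that may change their inflammatory state. The needle adds a brain injury, to which microglia also respond. Both arrive on the day that separation is supposed to begin acting on those cells.

And cold anaesthesia? It involves taking a pup from its dam, chilling it deeply, and returning it with a wound and unfamiliar smells. Every normally reared control therefore receives an early stressor that overlaps with the one under study.

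Does matching cancel this? It would if the procedure simply added the same deficit under both rearing conditions. But it could impair the controls and narrow the gap, or prime microglia and exaggerate the response to repeated separation. Neither is certain, and the four planned groups cannot reveal either. Iba1 staining confirms cell loss without showing that the controls behave like intact animals. Randomisation, blinding and the litter term handle other biases, but both planning numbers would still rest on a deficit measured after neonatal surgery, which pups in a chow trial would presumably never undergo.

Is there room for an intact comparison? Ten pups give about five females per litter, more if culling favours them. That is enough to spread three treatments within most litters and retain some spares for staining, at some cost in precision.

Run the pilot with a third arm of female littermates receiving neither anaesthesia nor injection, in both rearing conditions, and take the separation deficit for planning from them. If the empty-liposome deficit agrees within useful limits, use the clodronate contrast as an approximate microglial contribution. If it differs materially, size the diet trial from the intact animals and do not carry the microglial fraction forward.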